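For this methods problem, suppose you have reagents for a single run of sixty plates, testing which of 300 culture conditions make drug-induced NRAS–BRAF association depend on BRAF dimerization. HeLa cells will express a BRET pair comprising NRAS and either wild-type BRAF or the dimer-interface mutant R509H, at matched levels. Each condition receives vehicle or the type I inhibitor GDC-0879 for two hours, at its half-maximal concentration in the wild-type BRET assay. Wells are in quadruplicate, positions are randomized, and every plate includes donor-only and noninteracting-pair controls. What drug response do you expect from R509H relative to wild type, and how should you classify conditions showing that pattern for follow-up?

A type I inhibitor stabilizes the active, αC-in conformation of BRAF. This favours dimerization and also loosens autoinhibition, making the regulatory region more available to RAS. Drug-induced NRAS–BRAF BRET could therefore arise with or without a requirement for dimers.

The coupling also runs in reverse. Dimerization stabilizes the conformation that GDC-0879 prefers, so weakening the interface with R509H can reduce the drug's apparent potency. A smaller mutant response is thus expected at the wild-type half-maximal concentration, although the size of any shift is unknown here. For illustration, on a simple binding curve, a tenfold shift takes the response from 50% to 9% of maximum. That looks like an 80% loss even if the mutant responds fully at saturation.

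Matched expression deals with abundance, randomization with position effects, and the plate controls with background BRET. None distinguishes reduced drug binding from reduced association once drug is bound. Culture conditions that alter free drug, uptake or efflux could also change the mutant-to-wild-type ratio simply by moving along two offset curves. Quadruplicates would reproduce that ambiguity precisely, and there is no second run to resolve it.

The design uses 4,800 sample wells out of 5,760, assuming 96-well plates. Vehicle, the present dose and a high dose in triplicate would use 5,400, leaving six control wells per plate. That trade is worthwhile, with the high dose chosen from a small R509H titration to lie well onto its plateau, if one is reachable.

As designed, the screen runs a substantial risk of mistaking a potency shift for dimer dependence, so a weak R509H response should be classified only as mutation-sensitive at that dose. The high dose should be added before the run. Conditions where it restores the mutant response are then potency shifts, while those retaining a deficit at saturation merit follow-up as candidates for dimerization dependence.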